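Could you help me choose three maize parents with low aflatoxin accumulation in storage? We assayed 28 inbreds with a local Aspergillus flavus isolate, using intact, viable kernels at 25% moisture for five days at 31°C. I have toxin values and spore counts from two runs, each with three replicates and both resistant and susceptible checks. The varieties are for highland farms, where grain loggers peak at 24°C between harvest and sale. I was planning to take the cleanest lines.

Your plan is sound, and the data you have can support the ranking. A 31°C assay can mislead when grain is headed for hot harvests or stores, because living kernels may lose their resistance near 35°C while the fungus keeps making toxin. Parents for those places need a second, hotter screen. Your grain peaks at 24°C, so that screen would address conditions it does not meet.

First confirm that the resistant and susceptible checks separate in both runs. Analyse log-transformed toxin values with inbred and run in the model, and shortlist the lines with the lowest means. Examine spore counts separately, since low toxin does not guarantee low sporulation.

Next, test the shortlist with a shallow cut over the embryo, because an advantage in intact kernels may disappear in damaged grain. Keep this assay at 31°C. Cooling it to match your stores could leave every line with too little toxin to tell them apart.

Then cross your best three. Any claim about resistance before harvest will still need field trials.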